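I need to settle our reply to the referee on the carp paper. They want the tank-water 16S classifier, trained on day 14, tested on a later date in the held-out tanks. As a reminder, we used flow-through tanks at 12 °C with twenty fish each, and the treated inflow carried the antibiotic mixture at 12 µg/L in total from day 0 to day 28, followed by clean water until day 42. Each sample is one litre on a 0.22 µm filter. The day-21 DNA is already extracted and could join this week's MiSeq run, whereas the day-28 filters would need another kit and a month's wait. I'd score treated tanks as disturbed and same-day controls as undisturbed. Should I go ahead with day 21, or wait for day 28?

Your referee wants to know whether the classifier works at a later date in tanks it hasn't seen, and day 21 meets that description. What could spoil it is if "disturbed" were no longer a fair label by then.

A bacterium in a treated tank on day 21 is still receiving dosed inflow, as it was on day 14. Degradation or sorption could exhaust a single dose, but yours is continually replaced, and clean water doesn't arrive until after day 28. Flow also carries suspended cells away, so your filter catches a mixture of incoming organisms and those recently shed from fish and tank surfaces. Those resident sources remain exposed, so you aren't labelling a washout sample as treated.

Could the community have adapted? At 12 µg/L in total, the effect may be modest, and tolerant organisms may have gained ground. But a community reshaped by tolerance needn't resemble the controls, and if the day-14 signature has faded, that is just what the test should reveal. Day 28 would face the same possibility. Ordinary tank maturation could shift both groups too, which your same-day controls will help you recognise.

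I also wondered whether a week is too short, particularly at 12 °C, where turnover is slower. Some resemblance to day 14 will probably persist, but these tanks were held out, so the classifier cannot succeed by remembering their individual quirks. Day 28 would test a longer interval, but the request as you describe it sets no minimum, and both dates test the same continuing exposure. A new sequencing run could introduce a batch shift on either date, and with treated and control samples run together it would not be confounded with treatment. Waiting adds another extraction kit without removing that issue.

Go ahead with day 21 on this week's run, scoring the tanks as you propose and applying the day-14 classifier unchanged. I'm confident this is a valid answer to the request, whatever accuracy it returns. In the reply, describe it as validation in held-out tanks one week later, during continued exposure.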